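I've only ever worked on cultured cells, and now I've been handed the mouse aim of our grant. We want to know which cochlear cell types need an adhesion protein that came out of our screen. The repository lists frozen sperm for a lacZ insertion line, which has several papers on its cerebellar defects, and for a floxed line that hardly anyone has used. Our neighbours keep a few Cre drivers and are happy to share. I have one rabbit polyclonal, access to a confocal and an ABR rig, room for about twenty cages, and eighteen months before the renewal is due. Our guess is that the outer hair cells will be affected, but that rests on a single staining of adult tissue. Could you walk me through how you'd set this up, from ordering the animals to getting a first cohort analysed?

Order the floxed line now, since only a conditional knockout tells you which cells need the protein. Check that deleting the flanked exon should give a null, and whether a selection cassette needs removing with Flp. Confirm animal protocol coverage and allow three to four months for recovery.

I'd recover the lacZ line too. If it reports faithfully, heterozygotes map expression, but insertions can retain enough function to spare a cell type, even with strong cerebellar defects. For a null, cross floxed males to germline Sox2-Cre females, breed out Cre and intercross. Homozygotes, if viable, show the full phenotype and validate your antibody. Meanwhile, stain wild-type cochleae at E16, P0, P7 and adulthood before choosing drivers, checking unstained cell types against public single-cell data.

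Twenty cages supports about two drivers. I'd start with Atoh1-Cre for hair cells, though it also hits some supporting cells and the cerebellum. Prestin-CreERT2 suits postnatal outer hair cells, and postnatally induced Sox2-CreERT2 suits supporting cells. Check each with a tdTomato reporter.

Cross Cre to deletion carriers, then Cre-positive null/+ to flox/flox, giving one quarter mutants. Genotype for unintended germline deletion too. Aim for eight to ten per group across both sexes, with Cre-negative flox/null littermates, since losing one copy can matter, and some Cre-only controls.

Run blinded click and 8 to 32 kHz ABRs at four to six weeks, before C57BL/6 hearing loss intrudes, and borrow DPOAE equipment to test outer hair cells. Then count hair cells in myosin VIIa and phalloidin whole mounts and confirm protein loss. Expect data around month fifteen, and practise dissections while you wait.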